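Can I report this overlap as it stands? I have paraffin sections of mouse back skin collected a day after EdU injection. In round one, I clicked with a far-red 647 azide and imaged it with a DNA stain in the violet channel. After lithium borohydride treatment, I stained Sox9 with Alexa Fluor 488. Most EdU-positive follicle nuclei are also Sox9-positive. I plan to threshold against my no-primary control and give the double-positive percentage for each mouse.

Yes, go ahead. Overlap becomes misleading when a later antibody shares the EdU channel. EdU clicked with AZDye 488 stays bright through repeated borohydride treatments, even though similar dyes on antibodies bleach, so a subsequent green marker looks positive in EdU-labeled nuclei.

Your EdU is far-red and your Sox9 is green. Whether or not the clicked dye survived, it is spectrally well separated from Sox9. Register the rounds on the DNA stain, apply your control-based threshold, and divide double-positive nuclei by all EdU-positive nuclei for each mouse.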